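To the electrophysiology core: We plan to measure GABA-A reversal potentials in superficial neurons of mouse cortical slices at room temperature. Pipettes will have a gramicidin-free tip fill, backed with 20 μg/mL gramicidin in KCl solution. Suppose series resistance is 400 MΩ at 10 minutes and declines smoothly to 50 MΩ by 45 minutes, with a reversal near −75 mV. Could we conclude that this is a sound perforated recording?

A long wait for access is worth querying, because a time allowance that suits one preparation can be spent entirely on failures in another. In living mouse cortex, with warm, fresh gramicidin at 80 μg/mL, good patches open within about 10 minutes. Those still above 100 MΩ reportedly never become usable, so waiting on them just uses up the session.

That deadline depends on working in conditions where successes come quickly. Yours is a conventional slice protocol, for which 30–60 minutes is normal, and the gramicidin must first diffuse through the clean tip solution. The negative reversal also indicates that pipette chloride has stayed out of the cell. So yes, you could accept that recording. Allow the usual 30–60 minutes and measure once resistance is stable.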